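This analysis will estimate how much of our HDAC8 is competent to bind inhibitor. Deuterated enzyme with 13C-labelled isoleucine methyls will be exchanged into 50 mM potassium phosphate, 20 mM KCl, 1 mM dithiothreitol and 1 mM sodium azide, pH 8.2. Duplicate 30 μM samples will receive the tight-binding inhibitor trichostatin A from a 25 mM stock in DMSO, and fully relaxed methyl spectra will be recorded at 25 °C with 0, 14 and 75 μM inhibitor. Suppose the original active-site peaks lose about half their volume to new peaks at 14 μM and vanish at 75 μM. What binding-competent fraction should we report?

The inhibitor brings DMSO with it, about 0.06% at the first addition and 0.3% at the second, or roughly 8 and 40 mM. DMSO could contact the active site, but such weak binding would normally cause small, progressive peak movements. To mislead here, it would have to produce a separate, slowly exchanging state whose population happened to match the inhibitor stoichiometry. That is unlikely, and a matched solvent blank would readily expose it.

The buffer could also alter the enzyme. Dithiothreitol and azide can coordinate zinc, phosphate can sequester it, and potassium occupies regulatory sites on HDAC8. However, substantial metal loss or inactivation should leave unresponsive peaks or make the inhibitor titrate too much of the signal at 14 μM. Neither is seen. Deuteration and methyl labelling should barely affect binding, while full relaxation and comparison of the original peaks across samples make volume loss a reasonable measure of occupancy.

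Aggregation or adsorption to the tube could hide protein from the spectrum, but the stoichiometry checks this. With tight binding, 14 μM inhibitor should occupy 14/30, or 47%, of fully competent enzyme. If only half were competent and the rest invisible, the original peaks would almost disappear at that addition. Instead, half conversion implies about 28 μM sites, and disappearance at 75 μM excludes a sizeable visible population that cannot bind.

The enzyme should be reported as essentially fully binding-competent, roughly 90 to 100%. The nominal 93% is indistinguishable from 100% given ordinary concentration and integration errors.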